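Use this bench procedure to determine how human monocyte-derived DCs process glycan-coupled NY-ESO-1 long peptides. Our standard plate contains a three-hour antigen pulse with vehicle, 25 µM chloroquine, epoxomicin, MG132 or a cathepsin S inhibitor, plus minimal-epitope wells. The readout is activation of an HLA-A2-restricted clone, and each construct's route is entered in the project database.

1. Prepare plates with and without 100 ng/ml LPS, added with antigen, since TLR4 signalling can make presentation require the proteasome.
2. Stain HLA-A2 in every condition. Limited evidence indicates that chloroquine can lower it even when minimal-epitope wells look normal.
3. Subtract background and calculate each donor's drug-to-vehicle fluorescence ratio to expose any loss.
4. If HLA-A2 drops or goes unmeasured, enter only "drug-sensitive," since fewer presenting molecules could explain the inhibition.
5. Assign each plate its own route, using only drugs that preserve HLA-A2 and viability.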